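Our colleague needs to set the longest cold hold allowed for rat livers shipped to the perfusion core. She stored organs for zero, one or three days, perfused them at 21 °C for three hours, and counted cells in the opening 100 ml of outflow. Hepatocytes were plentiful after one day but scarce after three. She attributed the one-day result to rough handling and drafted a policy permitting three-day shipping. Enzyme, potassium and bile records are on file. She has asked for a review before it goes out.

Repeat the grading on perfusate accumulated over the full three hours of recirculation before setting any shipping limit. Badly injured livers yield intact hepatocytes late, so their opening outflow can look much cleaner than that of moderately injured livers. Her pattern needs no handling error to explain it, and the draft may approve the most damaging hold.

She should first open the existing records. High aspartate aminotransferase and potassium alongside few hepatocytes would point toward severe injury.

In the new runs, she should divert 100 ml, recirculate about 400 ml under fixed pressure limits, and collect the mixed reservoir before flushing. Within an hour, she should spin at 200 g, stain, and express ASGR1-positive cells lacking CD45 and SE1 as a percentage of whole nucleated cells, with absolute counts beside it.

The holds can then be ranked against fresh controls. This measure has little validation and supplies no pass mark, so the limit must also rest on the bile output and oxygen uptake that the core's users need.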